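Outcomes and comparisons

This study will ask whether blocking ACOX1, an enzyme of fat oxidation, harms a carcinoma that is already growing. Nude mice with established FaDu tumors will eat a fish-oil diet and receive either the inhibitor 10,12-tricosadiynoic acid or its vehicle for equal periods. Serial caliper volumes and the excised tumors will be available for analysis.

Efficacy will be assessed from cancer cell counts together with volume. In this model and on this diet, the inhibitor leaves fewer non-necrotic cancer cells in sections, an effect that calipers fail to register.

Each tumor will be weighed, opened, drained and reweighed before fixation. Paraffin sections will be stained for pan-keratin to identify carcinoma cells, with a nuclear counterstain. Non-necrotic, positive cells will be counted blind across whole sections in QuPath and compared between arms. Tearing will be recorded.

A reviewer may ask, "How much can you trust those counts, and what if the sections fall apart?"

They reveal a difference that size misses, but their accuracy for the entire tumor has not been established, and tears could exaggerate the gap. If the difference tracks tearing, we will recut. If it persists in intact tissue, we will confirm it at several depths. Should a whole-tumor figure then be required, we will first try drained weight multiplied by viable fraction, meaning viable cancer area over all tissue area, including necrosis and excluding tears. We will claim efficacy only if intact sections support it.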